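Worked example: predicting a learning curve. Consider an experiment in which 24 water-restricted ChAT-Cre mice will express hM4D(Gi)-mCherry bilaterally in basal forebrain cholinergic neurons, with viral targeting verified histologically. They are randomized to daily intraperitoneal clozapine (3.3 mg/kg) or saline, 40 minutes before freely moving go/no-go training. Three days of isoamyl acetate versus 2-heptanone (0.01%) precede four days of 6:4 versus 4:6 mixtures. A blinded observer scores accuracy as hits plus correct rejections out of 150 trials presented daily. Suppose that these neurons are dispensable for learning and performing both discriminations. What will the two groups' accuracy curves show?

Let's imagine we finish by wrongly concluding that these neurons are needed for learning. Histology was good, allocation was random and scoring was blind, yet the treated mice did worse. Working backwards, we find that the groups differ in two ways: hM4D activation and exposure to clozapine throughout the body. Saline can't separate those.

How large is the second effect likely to be? A dose near 3 mg/kg is routine for clozapine N-oxide, only a small fraction of which converts to clozapine. Here we are giving clozapine itself, for which chemogenetic doses are roughly 0.01 to 0.1 mg/kg. At over thirty times the top of that range, it acts on native histamine, muscarinic, serotonin, adrenergic and dopamine receptors. Sedation and reduced licking for reward are likely, and at 40 minutes we are training well within its action.

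Now we look at the score. A mouse that stops licking misses every go trial but correctly rejects every no-go trial, giving 50% with equal trial numbers. Even partial disengagement therefore pulls accuracy toward chance with perfectly good olfaction. Some tolerance may develop, but we can't expect it to erase the effect within a week.

So we expect the curves to separate even though the neurons are dispensable. Saline mice should improve over the three easy days, drop when the mixtures begin, and climb again. Clozapine mice should learn more slowly and sit lower, probably in both phases, with more misses and possibly near-chance accuracy on the mixtures. To test the neurons, we should use about 0.1 mg/kg clozapine or less, give the same dose to mCherry-only mice, and examine hits, false alarms and completed trials separately.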